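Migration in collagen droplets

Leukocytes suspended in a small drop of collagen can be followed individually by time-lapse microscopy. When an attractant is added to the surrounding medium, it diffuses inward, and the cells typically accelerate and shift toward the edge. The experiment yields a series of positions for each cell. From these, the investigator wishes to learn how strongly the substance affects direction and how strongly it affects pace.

Four arrangements are needed: attractant in the medium (gradient), the gel (reversed), both (uniform), or neither (baseline). With one frame interval and analysis window, compute outward velocity v, the mean change in distance from the center per unit time, and speed s, the mean path length per unit time.

Although the uniform arrangement looks like the natural zero for direction, its cells can drift outward. One explanation is that collagen adsorbs attractant and lowers the free concentration inside. Subtracting this drift would then discard part of the response, and weak responses suffer most: a drift that takes a tenth from a strong response takes half from one five times smaller.

Accordingly, chemotaxis is estimated as v(gradient) − v(baseline), and chemokinesis as s(uniform) − s(baseline). Baseline v should be close to zero, and reversed v should be negative, though not necessarily equal in size to the outward response.

The drift is known from little evidence, and its mechanism is unsettled. Each laboratory should measure v(uniform) and report it separately. Where no drift appears, ordinary subtraction remains reasonable.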